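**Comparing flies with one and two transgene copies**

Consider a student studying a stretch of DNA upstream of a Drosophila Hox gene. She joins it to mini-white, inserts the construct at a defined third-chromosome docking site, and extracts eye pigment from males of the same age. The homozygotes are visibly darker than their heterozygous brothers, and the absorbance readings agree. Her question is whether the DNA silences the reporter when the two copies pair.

Darker homozygotes can still be silenced. At some docking sites, unaided mini-white yields many times more pigment from two copies than from one, so twofold is an unsafe expectation. The student must also measure both genotypes of a fragment-free reporter at her site, matching age and sex. She then divides her test line's heterozygote/homozygote ratio by the control's. A quotient clearly above 1 indicates pairing-sensitive silencing, while one near 1 indicates little or none. If her line rose twofold and the control tenfold, the quotient would be 0.5/0.1, or 5.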